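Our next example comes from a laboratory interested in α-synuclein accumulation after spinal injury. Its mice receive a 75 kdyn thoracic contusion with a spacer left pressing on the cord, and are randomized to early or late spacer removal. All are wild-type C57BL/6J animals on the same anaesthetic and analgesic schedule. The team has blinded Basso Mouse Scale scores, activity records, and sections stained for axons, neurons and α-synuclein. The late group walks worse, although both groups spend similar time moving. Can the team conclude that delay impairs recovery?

Think about when a locomotor score misleads us in this field. A mouse that has lacked α-synuclein all its life can walk normally until contusion, then score about two points below controls despite better axon sparing and normal activity. Injury probably exposes a weakness in dopamine drive. In that setting, you score both genotypes before and 15 minutes after a D1/D5 agonist to see whether surviving circuits can be made to step.

Now look at the animals in front of us. They are all wild type, and they received the same medication. Here α-synuclein is simply something stained after death. Neither group entered the experiment with altered dopamine signalling, so there is no reason to add an agonist challenge, and the ordinary analysis is the right one.

Begin by checking that preoperative scores were normal and that the delivered impact force and displacement were comparable between groups. Apply only the exclusion rules that were set in advance.

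Next, average the left and right hindlimb scores for each mouse at each visit, and plot the group curves with confidence intervals.

Then fit a repeated-measures model with group, time and their interaction, treating the mouse as the experimental unit. Report the difference at the planned endpoint. Report as well how many animals reached plantar stepping, a score of at least 4, because a small numerical difference can cross that meaningful boundary.

After that, examine the tissue with the group labels hidden. Measure spared white matter, count axons and neurons out to about 600 µm from the epicentre, and look at the sexes separately. Those measurements tell you whether earlier removal also preserved tissue.

If the late group's lower scores hold up in that analysis, take them at face value. The team can report that delaying decompression impaired locomotor recovery in this model.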